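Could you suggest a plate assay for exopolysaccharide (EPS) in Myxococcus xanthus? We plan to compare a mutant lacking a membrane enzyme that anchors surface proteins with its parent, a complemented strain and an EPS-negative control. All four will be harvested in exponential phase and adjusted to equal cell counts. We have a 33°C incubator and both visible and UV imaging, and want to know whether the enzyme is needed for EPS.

Most people would worry first about uneven inocula, but your matched counts take care of that. I would think about the days afterwards, when the cells are multiplying in contact with whichever indicator you choose. Reporters can act on living things, and their effects are easily credited to the biology. In fly pupae, the actin reporter GMA-GFP changes how fast fat cells travel, for unknown reasons, while the images look normal.

Your mutation could weaken the envelope, and the conventional indicator, Congo red at 20–30 µg/mL, can inhibit such strains. Equal starting numbers would then yield unequal growth, and a faint spot could persuade you that the enzyme is needed for EPS when it isn't. Putting the gene back would restore dye resistance and seem to confirm the story.

I can't tell whether your mutant is sensitive, so measure it before interpreting any Congo red spots. Plate tenfold dilutions on 1.5% agar with and without the dye, in triplicate, and compare the fraction of colonies each strain retains. For EPS itself, pour separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue. Read them at five days, checking for even growth and a faint negative control. If both stains are weaker in the mutant, report reduced EPS. If only Congo red survival suffers, report dye sensitivity with no detectable EPS defect.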